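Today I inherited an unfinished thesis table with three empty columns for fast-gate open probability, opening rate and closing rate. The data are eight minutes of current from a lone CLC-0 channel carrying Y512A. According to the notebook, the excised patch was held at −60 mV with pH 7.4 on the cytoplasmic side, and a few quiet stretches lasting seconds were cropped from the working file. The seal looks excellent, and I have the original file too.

What catches my eye is that only the long silences were cropped from a Y512A record. Although this mutation suppresses inactivation, I should still expect about one slow-gate closure per second here. Some will be shorter than 200 ms, hidden in the tail of fast closures averaging about 10 ms. If the leftovers make up a tenth of the analyzed time at a true open probability of 0.6, the opening rate comes out about 20% low. The closing rate barely moves, so it would give me no warning.

I will start again from the original file.

1. I will make a 5 Hz copy to reveal slow closures and a 100 Hz copy for assigning zero, one or two open pores.
2. I will graph the cumulative distribution of zero-current durations with a logarithmic count axis. Its initial slope gives τ₀, and a tail above that line signals inactivation.
3. I will exclude all zero-current events longer than five times τ₀, probably near 50 ms. Each loses its full duration and its transitions in and out.
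4. With Tᵢ as the time left at level i, I will compute Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
5. With Nᵢⱼ counting steps from i to j, I will compute the per-pore rates α = (N₀₁ + N₁₂)/(2T₀ + T₁) for opening and β = (N₂₁ + N₁₀)/(2T₂ + T₁) for closing. Dwells near the dead time will require a missed-event correction.
6. I will check for binomial occupancies and τ₀ ≈ 1/(2α). An N₁₂/T₁ larger than α would mean contamination remains, and failed checks would send me to a model that includes inactivation.
7. Since the threshold is conventional, I will vary it from 4τ₀ to 10τ₀ and footnote the sensitivity and the share of time excluded.

If the thesis needs more patches, I will recommend C212S, which inactivates far less under these conditions.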